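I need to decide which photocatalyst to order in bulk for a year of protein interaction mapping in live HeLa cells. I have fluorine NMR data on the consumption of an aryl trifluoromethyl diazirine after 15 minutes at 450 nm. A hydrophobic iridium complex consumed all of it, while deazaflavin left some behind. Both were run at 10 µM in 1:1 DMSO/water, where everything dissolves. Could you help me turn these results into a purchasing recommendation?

Hold the order until you have measured deazaflavin in buffer. Under blue light it converts DMSO to dimethyl sulfone and decomposes faster as a result. Your solvent therefore probably understates what it can do in water.

1. Add 10 µL of 10 mM diazirine and then 10 µL of 1 mM deazaflavin, both in DMSO, to 980 µL of phosphate-buffered saline (PBS), pH 7.4. Reducing DMSO to this 2% carryover is the change that matters most.
2. Keep the hydrophobic iridium in 1:1 DMSO/water at matching concentrations. Where solubility permits, test both catalysts in both media and give more weight to PBS. A water-soluble iridium analogue allows a fair comparison in PBS alone.
3. Seal the vials and sparge with argon for 10 minutes, since oxygen competes for the catalyst's triplet state.
4. Irradiate at 450 nm for 1, 2, 5 and 15 minutes, keeping dark controls. Early points separate catalysts that both reach completion.
5. Add 4-(trifluoromethyl)benzoic acid to 100 µM and record ¹⁹F spectra. Divide the diazirine integral near −64.2 ppm by the standard's near −61.4 ppm to obtain R. Percentage conversion is 100 × (1 − R/R₀), where R₀ is the dark control's ratio.
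6. If conversion stalls, compare catalyst absorption before and after irradiation, and look for dimethyl sulfone near 3.1 ppm by ¹H NMR.

You cannot simply correct your old numbers, because the size of the solvent penalty rests on little evidence. Your paired runs will show it for your system.

Before ordering, label a protein such as albumin in aerated buffer, where iridium may label more strongly despite equal NMR conversion. Then test toxicity in your HeLa cells, which is likely to favour deazaflavin over cell-permeable iridium. Also repeat the conversion assay with 10 mM glutathione, which may roughly halve conversion with deazaflavin. Buy the catalyst that labels adequately at a dose your cells tolerate.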